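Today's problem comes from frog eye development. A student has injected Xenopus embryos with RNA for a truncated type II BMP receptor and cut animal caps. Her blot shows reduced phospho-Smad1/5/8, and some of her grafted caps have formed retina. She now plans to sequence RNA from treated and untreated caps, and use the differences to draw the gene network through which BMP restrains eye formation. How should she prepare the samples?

She should choose her dose by blotting for both phospho-Smad1/5/8 and phospho-Smad2 before sequencing anything. You see, this receptor can suppress Activin/Nodal–Smad2 signaling while BMP is only partly blocked, and losing both promotes retinal fate. Her network could therefore assign Activin/Nodal targets to BMP.

Have her titrate from 500 pg per cell down to 30, with an untreated control, and harvest at stage 15. For each pathway, she divides the treated phospho-Smad/loading ratio by the control ratio. She then takes the strongest BMP inhibition that leaves phospho-Smad2 within control variation. There may be no such dose, in which case she changes reagents or calls it a network of dual inhibition. Sequencing control, receptor, 100 µM SB431542 (an Activin/Nodal inhibitor) and the combination helps separate the contributions.

Labs disagree about these effects, so check them in your own caps. And remember that sustained dual blockade can repress eye-field genes in adherent human embryonic stem cells. Before making retina outside frog caps, compare outcomes with and without Activin/Nodal inhibition.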